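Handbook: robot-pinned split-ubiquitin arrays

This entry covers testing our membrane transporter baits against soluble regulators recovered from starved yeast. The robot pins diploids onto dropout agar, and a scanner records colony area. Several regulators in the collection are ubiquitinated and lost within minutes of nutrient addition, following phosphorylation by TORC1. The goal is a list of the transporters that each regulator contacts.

1. Add MG-132 to 75 µM, with 0.5% DMSO and 0.003% SDS, to agar at 55°C. Otherwise, proteasomal destruction can leave true partners blank. SDS aids uptake.
2. Leave out rapamycin, because doses that protect the prey also halt colony growth.
3. Pin duplicates onto DMSO/SDS agar to reveal drug-dependent signals.
4. Scan after three days at 30°C, comparing against same-plate negative controls to exclude background.
5. Check stabilization by immunoblot, since this dose has little validation, and confirm hits biochemically, since many proteins accumulate.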